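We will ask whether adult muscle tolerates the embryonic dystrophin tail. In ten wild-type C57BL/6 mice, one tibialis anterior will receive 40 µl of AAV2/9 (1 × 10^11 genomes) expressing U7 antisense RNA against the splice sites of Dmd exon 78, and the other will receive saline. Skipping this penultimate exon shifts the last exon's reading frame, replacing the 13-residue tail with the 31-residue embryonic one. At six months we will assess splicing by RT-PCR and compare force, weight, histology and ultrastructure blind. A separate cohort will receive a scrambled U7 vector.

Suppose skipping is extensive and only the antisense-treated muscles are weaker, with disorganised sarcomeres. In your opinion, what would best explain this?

From the fibre's perspective, the injection is a brief injury followed by months of steady antisense production. Its nuclei retain the vector, new transcripts lose exon 78, and adult dystrophin is gradually replaced. By six months, the fibre has long been contracting with mostly embryonic-tailed protein.

One concern is that it might instead be short of dystrophin. However, U7 antisense masks splice sites without recruiting RNase H, and the shifted stop codon lies in the final exon, leaving no downstream junction to trigger nonsense-mediated decay. The product is also a natural isoform. Dystrophin would probably need to fall by well over half to cause such defects, which is unlikely here. A blot and membrane staining with a rod-domain antibody would confirm this, whereas an antibody against the adult tail would falsely suggest loss.

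The fibre also experiences capsid and U7 expression, but so do the scrambled-vector muscles, which remain normal. Needle damage is shared with saline and should have healed long before.

The best explanation is therefore that the embryonic tail cannot fully substitute for the adult one. Dystrophin is probably present in near-normal amounts but supports the mature fibre poorly under repeated loading, causing sarcomere disorganisation and weakness.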